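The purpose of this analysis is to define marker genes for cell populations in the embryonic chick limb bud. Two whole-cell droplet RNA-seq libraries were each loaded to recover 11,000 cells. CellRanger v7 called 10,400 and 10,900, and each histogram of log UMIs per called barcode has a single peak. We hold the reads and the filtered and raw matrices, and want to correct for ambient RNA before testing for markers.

Ambient correction can go wrong when automatic calling returns far more cells than the loading should yield, with the excess forming a distinct low-UMI peak. Such barcodes are probably empty droplets or damaged cells, and can make SoupX's estimate several times too large. The remedy in that case is to set `--force-cells` modestly above expected recovery and remove what remains of the peak. Both of our libraries match their loading and have no second peak. We will therefore use the automatic calls, as forcing a higher number would only admit barcodes that were already rejected.

1. We will record expected recovery, called cells and the histogram for each library, so that the basis for this decision is documented.
2. We will apply our usual cell quality filters, including inspection of mitochondrial read fractions. The raw matrices will be left whole, because their empty droplets supply the ambient profile.
3. Each library will be normalised and clustered separately, since each suspension has its own background.
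4. SoupX will be given the unnormalised cell counts, the cluster assignments and the matching raw matrix.
5. We will run `autoEstCont`. For clusters that should not express a set of markers, contamination is roughly the observed marker count divided by the product of the cluster's total UMIs and those markers' share of ambient RNA.
6. We will review both estimates before subtracting anything. Values up to about 10% are common for whole cells. A far higher value would prompt another look at the calls and clusters before it was accepted.
7. We will run `adjustCounts` and confirm that likely background, such as haemoglobin transcripts in mesenchyme, declines while expression in red blood cells is preserved.
8. Finally, we will combine the corrected libraries, remove doublets, normalise and cluster again, and test each population for marker genes.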